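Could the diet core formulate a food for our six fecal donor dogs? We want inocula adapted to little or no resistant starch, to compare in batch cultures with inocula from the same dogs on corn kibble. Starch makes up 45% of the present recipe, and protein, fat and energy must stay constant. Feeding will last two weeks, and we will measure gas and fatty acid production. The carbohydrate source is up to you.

Your constraints mean that whatever we choose will make up almost half of each meal. At that scale, an ingredient meant as a blank can become a treatment, changing the very system it was supposed to leave at rest.

The obvious choice would be dextrose, which matches starch closely in energy and contains no resistant fraction. However, 45% dextrose can give dogs diarrhea, probably by an osmotic effect, leaving feces with high pH, little short-chain fatty acid and a different bacterial community. You would be seeding cultures from a disturbed gut, and could mistake the difference for adaptation to starch. Reports are inconsistent, so tolerance needs checking in your donors.

We suggest keeping the starch and making it digestible, by thoroughly extruding your recipe or using pregelatinized starch. We would then assay resistant starch in both finished foods. The new food should be tolerated, but please pilot it, recording intake, weight and fecal dry matter, and scoring stools from 1 (liquid) to 5 (hard). Aim for 3.5–4, and compare inocula only if both diets give normal stools.

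Sequence the pilot samples as well. Between roughly 0.5 and 2% resistant starch the microbiota may hardly move, so confirm that you have two distinct communities before committing to the cultures.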